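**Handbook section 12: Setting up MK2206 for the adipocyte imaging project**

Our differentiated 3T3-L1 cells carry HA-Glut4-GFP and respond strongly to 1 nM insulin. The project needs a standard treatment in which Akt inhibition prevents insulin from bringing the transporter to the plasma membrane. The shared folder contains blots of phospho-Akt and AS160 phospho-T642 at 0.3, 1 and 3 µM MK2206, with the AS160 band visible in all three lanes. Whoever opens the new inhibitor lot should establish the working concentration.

Set the concentration by measuring translocation. Insulin's effect on surface Glut4 can be gone while a substantial T642 band remains, so chasing an empty lane leads to excess drug and a greater risk of off-target effects.

1. **Prepare reporter cells with and without Akt2-W80A.** This mutant resists MK2206 and provides the specificity control. Keep both constructs near endogenous levels, since overexpression can distort the response.
2. **Remove serum for two hours.** This lowers basal signaling.
3. **Apply vehicle or 0.01, 0.03, 0.1, 0.3, 1, 3 or 10 µM drug for 60 minutes.** The low doses matter because half-maximal inhibition is expected below 0.1 µM.
4. **Incubate for 30 minutes with or without 1 nM insulin.** Every dose needs its own baseline.
5. **Stain HA without permeabilizing.** Only surface transporter is then labeled. Record background-corrected HA/GFP, which adjusts for expression, in about 50 cells per condition in at least three experiments.
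6. **Calculate the response remaining.** Use (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone), which isolates the insulin-dependent rise.
7. **Adopt the lowest dose within a preset tolerance of zero.** Use 5–10% if the noise allows. About 1 µM should suffice. Blots confirm that the drug reached Akt, but have no pass mark.
8. **Require rescue at that dose.** Treated W80A cells should match the insulin dose-response of uninhibited controls, and the mutant should change nothing without drug. This ties the block to Akt, which a viability stain cannot do. Resistance is established only up to 1 µM, so failure above that may reflect inhibition of the mutant or another target.

Findings vary between laboratories, so compare blots and imaging in our own cells before relying on this gap. Repeat the titration for saturating insulin, shorter pretreatment, another cell line or another Akt output.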